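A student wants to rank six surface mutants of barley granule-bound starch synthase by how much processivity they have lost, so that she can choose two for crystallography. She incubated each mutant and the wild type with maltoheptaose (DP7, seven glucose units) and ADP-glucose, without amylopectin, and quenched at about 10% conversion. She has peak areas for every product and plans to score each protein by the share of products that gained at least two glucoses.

**Does that score isolate processivity?**

No. Wild-type activity roughly triples at DP8, where processivity appears to begin. Released DP8 is therefore preferentially extended again, so mutations that merely change length preference also change the score.

**How much could release and rebinding explain?**

Expect roughly rx/2, where r is the product-to-acceptor rate ratio and x is conversion. Here that means about 15%, versus 5% with equal rates.

**What should determine the ranking?**

Measure each protein's rates across lengths. Run DP8 or longer alongside maltotriose, then rank by the long acceptor's excess multiple additions over a distributive model using that protein's rates.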